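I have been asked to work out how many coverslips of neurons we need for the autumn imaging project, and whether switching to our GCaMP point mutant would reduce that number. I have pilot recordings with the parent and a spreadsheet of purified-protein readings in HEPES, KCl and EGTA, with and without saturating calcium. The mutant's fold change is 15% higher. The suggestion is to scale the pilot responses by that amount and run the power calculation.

My whole calculation would rest on that 15%, and it comes from a buffer with no magnesium. Neurons contain roughly 0.5–1 mM free Mg²⁺, and millimolar levels can lift a GCaMP's baseline severalfold without moving its ceiling. A single changed residue can make that lift much larger or smaller. The mutant could be far better in cells, or worse.

I will first reread both proteins at matched concentration and cytosolic pH, with zero and saturating calcium, each with and without 1 mM free Mg²⁺ after allowing for chelation. With magnesium present, I need R = Fsaturated/Fcalcium-free and a titration for Kd and the Hill coefficient n. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1.

The ratio between sensors will be my provisional guide. I also need saturated brightness, since fewer photons mean more noise. Evidence that such gains transfer between cell types is thin, so I will pilot both in our neurons before fixing the coverslip count.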